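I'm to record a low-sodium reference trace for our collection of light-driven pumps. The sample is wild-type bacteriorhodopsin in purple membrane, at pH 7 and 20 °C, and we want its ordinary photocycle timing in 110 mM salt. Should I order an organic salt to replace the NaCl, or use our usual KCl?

Swapping ions makes me pause, because a replacement that the system responds to puts its own signal into the reference. Aged nitric oxide donor is such a false blank, dampening brain receptor responses, probably through what it decays into.

With the sodium pump KR2, potassium can be weakly transported and probably adds a small late O signal. Reports vary, so there I'd check a potassium-free buffer at equal sodium, without taking absent O as proof of proton pumping.

But that problem requires a pump that accepts metal cations. Bacteriorhodopsin is the textbook proton pump, carries neither sodium nor potassium, and cycles normally in either salt. I'll use 110 mM KCl at pH 7, light-adapt the sample and record.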